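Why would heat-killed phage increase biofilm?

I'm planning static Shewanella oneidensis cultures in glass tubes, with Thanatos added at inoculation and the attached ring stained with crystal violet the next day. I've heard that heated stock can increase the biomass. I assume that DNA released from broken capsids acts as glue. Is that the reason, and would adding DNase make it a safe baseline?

The cause is unknown, so you can't rely on DNase to fix it. Heated Thanatos stock does appear to increase first-day biomass, although results are mixed across labs and you should test your own. In tubes, as in wells, an inflated baseline would mask stimulation and exaggerate any reduction. Give separate tubes equal volumes of live stock, identically diluted plaque-free heated stock, or plain medium, in three independent experiments. Subtract a stained sterile tube's reading, then report both the live and heated means divided by the plain-medium mean.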